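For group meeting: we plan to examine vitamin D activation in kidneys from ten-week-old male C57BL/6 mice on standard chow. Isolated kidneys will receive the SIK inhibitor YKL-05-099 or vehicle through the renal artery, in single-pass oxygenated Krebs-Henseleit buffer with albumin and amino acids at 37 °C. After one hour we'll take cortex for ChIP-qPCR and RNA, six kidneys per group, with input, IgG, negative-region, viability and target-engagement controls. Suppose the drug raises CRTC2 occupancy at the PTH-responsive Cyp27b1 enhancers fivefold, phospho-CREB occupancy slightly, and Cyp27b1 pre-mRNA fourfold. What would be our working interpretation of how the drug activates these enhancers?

We usually read CREB-dependent enhancers through what PTH does in an intact animal, where PKA both phosphorylates CREB and restrains the SIKs. Our drug enters below PKA, so should the small phospho-CREB change bother us? It shouldn't. SIKs keep CRTC2 phosphorylated and held in the cytoplasm by 14-3-3 proteins. Once released, CRTC2 binds CREB's DNA-binding region, a contact that does not require Ser133 phosphorylation. It can also stabilize CREB on DNA, which could lift the phospho-CREB signal slightly without any new kinase activity.

In a mouse, we would wonder whether the drug had shifted circulating PTH, FGF23, calcium or phosphate. Here the kidney has no parathyroids or skeleton attached, and single-pass buffer fixes what enters the artery. Washing out endogenous hormones may move the baseline, and therefore the fold change, but vehicle kidneys undergo the same withdrawal. Fading PTH should, if anything, leave the SIKs active and available to inhibit.

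Perfusion without red cells does limit oxygen delivery, and stressed tubules can activate CREB. However, the most vulnerable segments lie in the outer medulla, whereas we are sampling cortex after only an hour, with viability controls and matched perfusion. Stress is a poor explanation for a fivefold difference between arms. Nor would stabilization of existing message explain our RNA result, since pre-mRNA largely follows new transcription.

That leaves the other kinases YKL-05-099 can inhibit. Target engagement does not exclude their involvement, but recruitment of a direct SIK substrate to the expected enhancers within an hour is just what the intended action predicts. Nothing in this pattern calls for a second target, although occupancy alone cannot show that CRTC2 is indispensable or that CRTC3 contributes nothing.

Our working interpretation would be that the drug acts within the kidney to inhibit SIKs, letting dephosphorylated CRTC2 enter the nucleus and join CREB largely already at the enhancers, thereby driving Cyp27b1 transcription with little additional CREB phosphorylation. We can be fairly confident of that and run the experiment as designed.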